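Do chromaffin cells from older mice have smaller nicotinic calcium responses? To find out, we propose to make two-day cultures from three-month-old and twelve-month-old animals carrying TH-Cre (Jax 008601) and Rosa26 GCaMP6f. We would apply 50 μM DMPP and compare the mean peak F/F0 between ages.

If a fraction p of recorded cells is dim, the mean ratio is pD + (1 − p)B, where D and B are the dim and bright averages. TH-Cre labels patchily, and D is seven- to eightfold below B despite similar kinetics. Raising p from zero to one-third therefore lowers the mean by nearly 30%, which could pass for aging.

Whether D reflects scarce indicator or less calcium is unresolved, so check dim cells' maximum with ionomycin and high calcium before interpreting them. Run the age comparison with Sox10-Cre, whose labeling is complete and whose responses are reliably large.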